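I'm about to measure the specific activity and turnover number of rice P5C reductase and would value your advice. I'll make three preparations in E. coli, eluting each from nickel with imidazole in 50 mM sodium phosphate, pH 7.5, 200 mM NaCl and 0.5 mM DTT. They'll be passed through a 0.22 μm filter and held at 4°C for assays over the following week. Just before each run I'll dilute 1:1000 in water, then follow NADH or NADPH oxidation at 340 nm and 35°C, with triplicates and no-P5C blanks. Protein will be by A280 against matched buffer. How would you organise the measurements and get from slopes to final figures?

I'd think first about whether the protein I count is still active when assayed. A week at 4°C in filtered, buffered saline is reasonable, and repeating a day-zero reference assay would reveal any decline. Dilution in water could cause adsorption or dissociation, but exposure is brief. I'd use low-binding tubes and confirm once that rates scale with enzyme amount and match a dilution in buffer.

I also wonder about A280, since imidazole and oxidised DTT can contribute. Matched buffer should handle that in a concentrated stock. I'd read after filtration, use the tagged sequence's extinction coefficient, and check purity by gel and nucleic acid by A260.

I'd then assay each preparation promptly, interleaving the cofactors at fixed pH and ionic strength. I'd neutralise acidic P5C stock just before use, count only the L-isomer, and vary both substrates to estimate Vmax, using slopes from the first 5 to 10% of conversion. High cofactor concentrations may need a short path.

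For the figures, I'd subtract the no-P5C slope, divide absorbance change per minute by 6.22 times the path in centimetres, and multiply by assay volume in millilitres to get µmol/min. Dividing by milligrams of enzyme in the assay, allowing for the 1:1000 dilution, gives U/mg, with 1 U equal to 16.67 nkat. Turnover per active site, in s⁻¹, is Vmax in U/mg times subunit mass in kDa, divided by 60. At roughly 30 kDa, 100 U/mg gives 50 s⁻¹. I'd report each cofactor separately, as the mean and SD of the three preparations.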